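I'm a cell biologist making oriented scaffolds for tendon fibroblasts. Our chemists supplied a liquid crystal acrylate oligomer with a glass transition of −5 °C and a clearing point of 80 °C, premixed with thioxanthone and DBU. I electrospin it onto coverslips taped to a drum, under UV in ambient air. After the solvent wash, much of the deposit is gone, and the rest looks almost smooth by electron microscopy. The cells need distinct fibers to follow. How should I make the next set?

Your deposit is probably undercured, which would explain both the loss in the wash and the smooth remainder. This oligomer can flow until it forms a network. Cooling the coverslips sounds protective, but it may also delay the reaction that makes the fibers permanent.

For the next set, use an infrared lamp to bring the coverslips to about 50 °C during spinning. Measure the glass surface itself, and keep it below the clearing point. Leave the chamber near 26 °C, run the drum surface at about 8 m/s, and supply 0.4 W/cm² at 365 nm. Ask your chemists to confirm that the mix contains 8–16% thioxanthone and 12–20% DBU relative to the oligomer.

Prepare unheated coverslips from the same syringe. That control matters because faster curing is an inferred explanation, and the gain for your material is unknown. Wash both sets in dichloromethane, then look for separate fibers by electron microscopy and for molecular alignment between crossed polarizers. One does not guarantee the other, so check both before preparing scaffolds for culture.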